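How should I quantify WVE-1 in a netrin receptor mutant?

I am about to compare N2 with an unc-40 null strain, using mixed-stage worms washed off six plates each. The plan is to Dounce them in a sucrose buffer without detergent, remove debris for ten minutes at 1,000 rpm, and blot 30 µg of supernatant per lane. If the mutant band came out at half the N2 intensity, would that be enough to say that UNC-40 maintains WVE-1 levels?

No, because your protocol can give that result with no loss of protein. The debris spin is a fractionation. It pellets a large share of WVE-1, and in unc-40 nulls that share can exceed half, more than double the wild-type share. Uncleared unc-40 adults actually hold slightly more WVE-1 than wild type. Loading equal micrograms of supernatant cannot restore what you threw out.

The essential change is to save some homogenate before spinning and compare the strains in that input. Then account for the rest:

1. Spin as usual, and resuspend each pellet to the volume of its supernatant.
2. Blot equal volumes of input, supernatant (S) and pellet (P), probing for WVE-1 and a soluble control.
3. Confirm that P + S matches the equivalent input, and calculate the pelleted share, P/(P + S), for each strain.

If the soluble control shifts too, suspect uneven breakage, and first try matching stages and homogenizing more thoroughly. Claim lower WVE-1 levels only if the normalized uncleared input is lower. If only the supernatant falls, report that more WVE-1 pellets in the mutant.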